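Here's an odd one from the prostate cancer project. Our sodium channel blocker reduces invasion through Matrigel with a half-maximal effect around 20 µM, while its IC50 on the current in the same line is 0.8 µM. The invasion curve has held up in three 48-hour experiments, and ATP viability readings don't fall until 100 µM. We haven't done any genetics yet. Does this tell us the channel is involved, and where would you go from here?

Not yet, but the 25-fold gap doesn't establish an off-target effect either. With simple binding, 8 µM should block about 90% of the current, but your IC50 presumably comes from recording saline. Serum and Matrigel can bind the drug, it may degrade over 48 hours, and some blockers weaken within minutes even in serum-free medium.

I'd first check yours by patching with 0.8 to 50 µM drug in fresh saline, in assay medium after 15 minutes at 37 °C, and in medium from a 48-hour mock assay with cells and Matrigel. Apply these undiluted, with drug-free medium as the control. Half block near 20 µM in medium would fit a channel effect, while strong block at doses that spare invasion points off target. Equilibrium dialysis and LC-MS can also measure free drug. Check your holding potential too, although most blockers become more potent at the depolarised resting potentials of cancer cells, which would widen the gap.

Next, test invasion with vehicle, 1 µM TTX, and your blocker's concentration series with and without TTX. Confirm that TTX abolishes the current, again using 48-hour medium. That dose should suffice for Nav1.7, as is usual in prostate lines, whereas Nav1.5 needs around 30 µM. If TTX blocks but leaves invasion unchanged and your drug still works, sodium conduction isn't the explanation. Without verified block, that null is inconclusive. If TTX reduces invasion and your drug adds nothing, despite room for a further fall, the channel becomes a good bet.

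Alongside that, count cells at 48 hours in the same medium with 20 and 50 µM drug, because ATP readings can miss slowed proliferation. Include uncoated inserts to see whether you're simply impairing motility.

Then identify the dominant subtype by qPCR and remove it with two independent CRISPR guides or siRNAs, checking loss of current by patching. Use pools, since clones vary considerably in invasiveness, and repeat the full drug curve. Reduced invasion that is rescued by re-expression implicates the channel, while an unchanged drug response in cells lacking it points to another target. Both could be true. If the genetics is slow, a close analogue that doesn't block the channel makes a useful interim control.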